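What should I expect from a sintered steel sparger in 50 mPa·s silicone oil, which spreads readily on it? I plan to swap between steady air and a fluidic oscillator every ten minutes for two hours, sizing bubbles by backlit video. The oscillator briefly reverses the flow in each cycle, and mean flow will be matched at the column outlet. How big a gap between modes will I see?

Most people would worry that the oscillator vents some air and so delivers less, but matching at the outlet deals with that. I'd look instead at your reuse of one part for both test and reference, with only minutes between them. Whenever a test leaves its mark on the equipment, the next reference inherits some of the effect.

Porous alumina does this in viscous ionic liquids that wet it. Following oscillation, its steady bubbles are about 25–45% smaller for half an hour, or possibly until it is dried. The probable reason is that each reversal draws liquid into the pores. You also have pores, reversals and a viscous, wetting liquid, so I suspect your first pair will show the widest gap and the rest will understate it. For steel and oil that is only a suspicion, and I can't give you a size.

To find out, start with a clean, dry sparger and collect all your steady data before it meets any oscillation, even for tuning. Record an equally long oscillatory block, and calculate the reduction from those two. Then return to steady air for an hour or more, keeping those data separate. If the bubbles stay smaller than baseline drift can explain, your sparger has the same memory. Use ten-minute swaps only if both the mean and the histogram are back within baseline scatter by the time you would start recording.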